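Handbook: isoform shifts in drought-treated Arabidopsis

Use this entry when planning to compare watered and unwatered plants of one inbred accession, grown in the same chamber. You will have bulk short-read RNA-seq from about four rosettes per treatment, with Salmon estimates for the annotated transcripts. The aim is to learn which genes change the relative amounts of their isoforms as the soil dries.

Feeding every tool identical counts can add false discoveries. In mouse simulations, dividing by quantification overdispersion controls DEXSeq's gene-level false discovery rate (FDR), scarcely helps DRIMSeq and harms satuRn's rankings.

1. Draw 100 Salmon Gibbs resamples to measure assignment uncertainty.
2. Divide counts by catchSalmon's Overdispersion, restoring the usual mean-variance trend.
3. Filter, normalize, and run edgeR's glmQLFit and diffSplice. This ranks best with controlled FDR in those simulations, though division's contribution is unclear.
4. Check on simulated reads matching your plants, since labs' results differ. Keep edgeR unless clearly beaten at acceptable FDR.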